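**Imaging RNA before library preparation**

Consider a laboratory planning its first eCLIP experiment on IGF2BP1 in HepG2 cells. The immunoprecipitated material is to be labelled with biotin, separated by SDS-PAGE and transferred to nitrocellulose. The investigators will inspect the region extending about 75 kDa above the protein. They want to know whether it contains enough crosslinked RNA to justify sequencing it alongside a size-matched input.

Labelled RNA can appear on an eCLIP membrane even when the cells were never crosslinked. With human cells and an affected nitrocellulose, it usually amounts to about one tenth of the crosslinked signal. The amount varies by product, and low contamination with the membrane's own RNA does not guarantee a low value.

The image is therefore read against a control. Equal quantities of UV-treated and untreated cells are immunoprecipitated, and pCp-biotin replaces the RNA adapter, at 500 pmol per 20 million cells. Both samples are transferred to the intended membrane, and their chemiluminescence is compared within the region to be excised.

An untreated signal greater than about one fifth of the treated signal, an approximate guide only, calls for additional libraries on a lower-background product. Fold-enrichments and significant peaks should then agree between products about as well as between replicates on one.

Such agreement is usual after normalization to size-matched input, and enrichments of repetitive elements also agree well. When the control is faint against a clear crosslinked lane, or the profiles concur, the laboratory should retain both membrane and dataset.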